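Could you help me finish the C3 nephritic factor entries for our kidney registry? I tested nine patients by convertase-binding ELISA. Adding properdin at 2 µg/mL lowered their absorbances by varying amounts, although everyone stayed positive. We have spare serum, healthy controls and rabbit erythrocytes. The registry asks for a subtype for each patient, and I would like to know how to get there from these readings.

Readings like yours arise because properdin reduces binding of both independent and inhibited antibodies, often without pushing either below cutoff. Neither the decrease nor the remaining positivity establishes a subtype, so enter "undetermined" for now.

Let stabilization decide. Combine each serum 1:1 with normal serum, build convertases on your erythrocytes under C5 blockade, and then develop lysis. Follow time courses with and without the properdin inhibitor Salp20 at 6.25 µg/mL of undiluted serum. Score after controls reach background, at roughly 50 and 60 minutes with inhibitor and 30 and 40 without. Divide mean lysis by the matching normal pool's, and use each condition's donor mean plus three standard deviations as its cutoff.

Enter "inhibited" for activity only with Salp20, "dependent" for activity only without it, and "independent" for both. Verify by comparing how strongly purified immunoglobulin acts in normal and properdin-depleted serum.

Finally, expand your ELISA to 0, 0.5, 1, 2, 4 and 12 µg/mL properdin. Inhibited antibodies should lose binding sooner, but evidence is limited, so include functionally typed references.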